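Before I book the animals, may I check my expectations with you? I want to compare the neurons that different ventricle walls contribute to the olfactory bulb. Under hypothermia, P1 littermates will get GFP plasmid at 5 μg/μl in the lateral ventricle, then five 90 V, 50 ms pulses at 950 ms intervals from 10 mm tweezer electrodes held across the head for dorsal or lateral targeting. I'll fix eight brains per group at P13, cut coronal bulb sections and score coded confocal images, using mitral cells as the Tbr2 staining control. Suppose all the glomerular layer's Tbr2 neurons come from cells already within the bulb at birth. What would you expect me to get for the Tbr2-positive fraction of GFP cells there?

I start from which cells can take up the plasmid, and these are mainly radial glia touching the injected ventricle. Their descendants reach the bulb after P1, so on your assumption none becomes a glomerular Tbr2 neuron.

Could I be labelling bulb cells directly, though? Electrodes of 10 mm are broad for a newborn head, and some DNA might travel forward into the remaining olfactory ventricle. That error needn't cancel between groups, because turning the field changes which wall receives DNA. But the field alone labels nothing. Concentrated plasmid must pass along a narrow, closing channel and meet cells that are still producing Tbr2 neurons. By P1, most resident cells of that lineage have left the ventricular surface, and many are postmitotic. I would expect occasional stray cells at most, against many labelled migrants.

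I also wonder whether mitral cells are a fair staining standard, since glomerular nuclei could be dimmer and give a false zero. However, GFP-negative Tbr2 neurons around the same glomeruli will show whether detection works there.

I therefore expect essentially 0% Tbr2-positive GFP cells in the glomerular layer with either orientation. Twelve days is enough for migrants to arrive, with dorsal targeting supplying relatively more periglomerular interneurons and lateral targeting mainly granule cells, so your lateral denominator will be smaller. I'd book the animals. If a reproducible double-positive population appeared, I'd examine bulbs about a day after electroporation for directly labelled radial glia before attributing it to the ventricle wall.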